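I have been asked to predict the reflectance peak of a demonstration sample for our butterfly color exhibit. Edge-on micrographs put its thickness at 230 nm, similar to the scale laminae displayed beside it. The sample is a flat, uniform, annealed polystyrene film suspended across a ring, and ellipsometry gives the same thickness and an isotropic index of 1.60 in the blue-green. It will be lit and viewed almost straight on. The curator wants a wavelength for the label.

The color comes from interference between reflections off two surfaces. With real scale laminae, peaks often fall 40–80 nm redder than sectioned thickness predicts, although labs differ and I would check that against paired sections and spectra. But that unexplained offset concerns natural scales. Mine is flat, uniform polystyrene with independently confirmed thickness and index, so the ordinary calculation applies.

I will use λ = 2nd/(m + ½). For order m = 1, that gives 2 × 1.60 × 230/1.5, or about 490 nm. That goes on the label with nothing added.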